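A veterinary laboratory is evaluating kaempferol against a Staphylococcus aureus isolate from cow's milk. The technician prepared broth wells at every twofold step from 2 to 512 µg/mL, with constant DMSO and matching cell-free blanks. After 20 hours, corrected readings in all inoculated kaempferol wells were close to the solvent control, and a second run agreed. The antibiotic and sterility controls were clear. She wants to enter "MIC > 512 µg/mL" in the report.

The usual approach is to see growth at the highest dose and place the MIC above it. Its flaw is that the top well speaks for lower doses only if inhibition never weakens as concentration rises. Some flavonols break that rule, allowing S. aureus to grow again at two to four times the MIC. We can derive whether this affects her entry.

1. Begin with what the reader measures. A test reading, T(c), combines cells, broth, and any color or precipitate at concentration c. The compound blank, B(c), contains everything except cells, so T(c) − B(c) estimates growth.

2. Scale this by uninhibited growth, which is the solvent control S minus the medium blank M. Percent inhibition is then I(c) = 100 × [1 − (T(c) − B(c))/(S − M)].

3. Apply the definition. The MIC is the smallest concentration that reproducibly prevents growth, where I(c) is near 100. The statement "MIC > 512" therefore requires growth at every step of a series ending at 512.

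4. Identify what could be missing. If only I(512) were known, I(32) might still be near 100. Because an inhibitory window can occupy just one or two dilutions, closing that gap takes twofold steps across roughly 8–512 µg/mL, all of them read.

5. Compare this requirement with her records. She measured every step from 2 to 512, and I(c) was near zero at each one in both runs. No lower result is being inferred from the top well, and the controls behaved properly.

The ordinary reading is correct. She should report "MIC > 512 µg/mL," giving the tested range and the 20-hour incubation, and she has no reversal to investigate.

Kaempferol results are inconsistent between laboratories and strains, and some isolates give no measurable MIC. Anyone working with another isolate should check it with its own series.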